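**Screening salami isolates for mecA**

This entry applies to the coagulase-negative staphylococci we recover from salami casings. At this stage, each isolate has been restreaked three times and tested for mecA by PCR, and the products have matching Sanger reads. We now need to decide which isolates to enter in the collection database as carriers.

1. Keep calls provisional, because trace template can survive restreaking and sequence perfectly.
2. Run replicate qPCRs for mecA and single-copy tuf alongside a verified carrier, noncarrier and blank, because carriage requires roughly one or more copies per genome.
3. Normalize for input with R = E_mecA^ΔCq_mecA / E_tuf^ΔCq_tuf. E is the per-cycle amplification factor, and ΔCq is carrier minus isolate.
4. Accept values near 1, label those around 0.001 or lower as trace, and retest several colonies for intermediates.
5. Sequence representative and doubtful genomes, because these boundaries are unvalidated.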